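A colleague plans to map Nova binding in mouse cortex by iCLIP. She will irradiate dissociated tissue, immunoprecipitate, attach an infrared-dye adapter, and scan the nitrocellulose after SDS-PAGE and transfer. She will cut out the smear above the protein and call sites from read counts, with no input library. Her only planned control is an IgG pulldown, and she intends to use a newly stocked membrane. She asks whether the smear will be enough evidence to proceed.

The plan treats everything in the smear as crosslinked RNA, and IgG cannot test that, because it leaves out Nova itself. In eCLIP from human HepG2 and K562 cells, biotin-labelled immunoprecipitates give signal on some nitrocellulose without UV, commonly about a tenth of the crosslinked signal. A product with little RNA contamination can show more than another. Those levels may not carry over to mouse tissue and an infrared label, but the same control is the place to start.

1. Divide the tissue equally and irradiate only one portion, so that crosslinking is the sole difference.
2. Immunoprecipitate and label both identically, then run them on one gel.
3. Transfer to the new membrane, using the lot and conditions intended for libraries.
4. Scan without saturation. Over the region to be cut, subtract the blank membrane reading from each lane and divide the no-UV value by the crosslinked value.
5. Add a size-matched input. Reserve some crosslinked lysate before the pulldown, run and transfer it, and make a library from the same size range. This is the most important change to her analysis, because the reassurance that this background has little effect comes from input-normalized eCLIP. It cannot be assumed for raw counts.
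6. If the ratio is above roughly a fifth, also prepare libraries on a lower-background product. That figure is an informal guide even in eCLIP, so with her different protocol I would make this comparison once regardless.
7. Check whether fold-enrichments and significant peaks agree between products about as well as between replicates on one product.

She should not change membranes simply to obtain a blank lane, since the replacement might add more of its own RNA to her libraries, especially the inputs. I recommend proceeding with the no-UV sample and input added, and keeping the new membrane if the profiles agree.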